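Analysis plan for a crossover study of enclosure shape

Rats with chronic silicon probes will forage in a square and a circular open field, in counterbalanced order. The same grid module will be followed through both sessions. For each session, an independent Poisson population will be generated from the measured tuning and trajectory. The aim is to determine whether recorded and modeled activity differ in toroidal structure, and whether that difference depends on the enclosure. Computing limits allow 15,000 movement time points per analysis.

The primary analysis will cross every dataset with two selection rules, highest mean activity and random sampling, at 15,000 vectors each. Neither is neutral. The former favors recorded tori, while the latter weakens them and favors Poisson tori. Using each rat as its own control does not remove this bias between recording and model.

A control simulation will undergo both selections. Its rates will share one multiplier, a rectified sum of cosines averaging one, with frequencies taken from that session's spike spectra. It is expected to mirror the recording.

All subsets will be projected onto six principal components, reduced by density to 1,200 points, and analyzed by persistent homology through H2. A torus will require two H1 bars and one H2 bar that coexist and outlast those from shuffles. Because evidence on the selection effect's size is limited, we will estimate it over 20 simulations and draws.

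Enclosure contrasts will be reported under each rule, together with any reversal in ranking. Failure under a dataset's unfavorable rule alone will not count as absence of a torus.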